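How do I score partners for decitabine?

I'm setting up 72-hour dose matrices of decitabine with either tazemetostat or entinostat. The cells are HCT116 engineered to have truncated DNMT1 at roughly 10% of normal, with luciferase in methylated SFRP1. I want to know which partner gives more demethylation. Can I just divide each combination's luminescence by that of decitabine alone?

Score the partners by bisulfite sequencing of the SFRP1 promoter, comparing vehicle, each single drug and each pair. Also measure expression with each partner alone, in your line beside parental HCT116. Tazemetostat inhibits EZH2 and entinostat inhibits class I HDACs. Such drugs have limited effects on methylated genes in parental cells, but in yours they can boost the reporter some tenfold or more by themselves, leaving methylation untouched. Your ratio would count any extra light as demethylation. Credit a partner only if the pair leaves less methylation than the same decitabine dose alone.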